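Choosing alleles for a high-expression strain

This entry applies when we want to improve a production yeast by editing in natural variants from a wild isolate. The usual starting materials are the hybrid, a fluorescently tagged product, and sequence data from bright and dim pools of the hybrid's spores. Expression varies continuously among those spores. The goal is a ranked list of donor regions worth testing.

Pool frequencies report each linked block's net effect, so useful alleles can hide beside harmful ones. Remap before ranking.

1. Randomly mate and sporulate large, unselected spore populations twice, because separating neighbors reveals more loci and narrows them.
2. Sort and sequence both 5% tails. Cut repeat sorts before cutting meioses, because they mainly amplify what is already exposed.
3. Rank peaks by donor-allele enrichment in the bright pool, because direction identifies helpful edits.
4. Check replicated peaks against the original map, because other labs report uneven benefits.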